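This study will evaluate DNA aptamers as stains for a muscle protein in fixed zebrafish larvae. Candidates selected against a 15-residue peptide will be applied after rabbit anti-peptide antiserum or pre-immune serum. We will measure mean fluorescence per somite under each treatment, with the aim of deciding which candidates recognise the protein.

A peptide this short can hold polyclonal antibodies and still admit an aptamer, so persistent staining alone does not demonstrate off-target binding. Because such escape occurs with PTEN in mouse cerebellum, we will check for it in larvae.

For unblocked candidates, real-time PCR will measure recovery on antibody-coated beads with and without peptide. Peptide-dependent enrichment on immune beads, absent on pre-immune beads, will indicate a free site. We will retain unblocked candidates and classify them by recombinant protein competition and pull-down, giving greater weight to knockout larvae where available.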